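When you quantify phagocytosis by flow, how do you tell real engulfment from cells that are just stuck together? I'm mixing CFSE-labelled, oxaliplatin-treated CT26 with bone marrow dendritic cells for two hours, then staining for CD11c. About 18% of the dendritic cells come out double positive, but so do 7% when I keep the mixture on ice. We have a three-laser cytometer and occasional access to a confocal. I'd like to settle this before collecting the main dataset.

I'd add a stain for a tumour surface marker after the coculture, which labels attached CT26 but can't reach engulfed ones, then validate it once by confocal. Your ice control suggests roughly 11 percentage points of real uptake, but cold also reduces adhesion, so subtraction alone may overestimate it.

1. Label the targets. After oxaliplatin and CFSE, wash the CT26 in PBS and biotinylate with about 0.5 mg/mL sulfo-NHS-biotin for 30 minutes on ice. Quench with 100 mM glycine and wash well. Compare with unbiotinylated targets once, since surface labelling could alter uptake.

2. Break up loose conjugates. After the two hours, harvest in cold PBS with 2 to 5 mM EDTA and pipette firmly.

3. Stain on ice without permeabilising. Use Fc block, CD11c, streptavidin-APC and a violet viability dye, with CD11c on a compatible colour such as PE-Cy7.

4. Gate live CD11c-positive singlets, keeping the area versus height gate generous because fed cells get bigger. CFSE-positive, streptavidin-negative cells have internalised material. Those positive for both have something attached and may also have eaten, so report them separately.

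5. Run controls. Keep the ice sample, and add dendritic cells pretreated for 30 minutes with 5 to 10 µM cytochalasin D, kept present at 37 °C with matched DMSO in the other samples. Both should nearly empty the internalised gate. Mixing the cells just before staining shows how many conjugates form during handling.

6. Confirm by confocal. Take z-stacks of about 100 CFSE-associated dendritic cells, with and without cytochalasin D, and score whether the signal is fully enclosed by CD11c or MHC II staining.

If biotinylation interferes, label the CT26 with pHrodo succinimidyl ester instead. It brightens in acidic phagosomes, although dendritic cells acidify less than macrophages, so the shift can be modest.

Include untreated CT26 in the main dataset, and count targets after treatment to keep the ratio fixed, usually at 1:1.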